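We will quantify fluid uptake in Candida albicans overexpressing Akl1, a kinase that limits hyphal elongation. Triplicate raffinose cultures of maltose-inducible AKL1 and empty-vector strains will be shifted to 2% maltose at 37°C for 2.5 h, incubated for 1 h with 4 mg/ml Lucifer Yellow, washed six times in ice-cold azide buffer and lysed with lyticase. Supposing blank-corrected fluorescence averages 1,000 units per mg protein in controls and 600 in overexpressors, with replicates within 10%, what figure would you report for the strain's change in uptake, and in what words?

Let's follow the dye. It starts in the medium, enters endocytic vesicles and collects in the vacuole, essentially unmetabolized. Some can be recycled out during the hour, so we are measuring net accumulation. Cold azide then stops trafficking, and six washes remove free dye, though a little may stay in walls or dead cells. Could that create our difference? An equal background would shrink it: subtracting an illustrative 200 units from both strains turns a 40% drop into 50%. To erase it, controls would need 400 extra units of stuck dye, which is unlikely for such a hydrophilic tracer in healthy, thoroughly washed cells.

Next, lyticase releases the dye, and we divide by protein. Unbroken cells hold back both dye and protein, so incomplete lysis largely cancels. Lyticase adds some protein itself, but with similar cell inputs it affects both strains alike. We would need a roughly 1.7-fold bias between strains to explain the result, and nothing here suggests one.

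Now, which cells took up the dye? At 37°C, controls may be more filamentous, and hyphae could accumulate more per mg protein. If they took up twice as much as yeast, for example, we would need something like two-thirds of the control biomass to be hyphal and almost none in the overexpressor. A smaller contribution is plausible, but that would still be a real difference in uptake between the strains. Shape matters for explaining the difference, and we are only being asked to report it.

So we report a 40% reduction, well beyond the replicate spread: "After maltose induction at 37°C, the AKL1-overexpressing strain accumulated about 40% less Lucifer Yellow per mg protein in 1 h than the empty-vector control (600 versus 1,000 units/mg, triplicate cultures), indicating reduced net fluid-phase uptake."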